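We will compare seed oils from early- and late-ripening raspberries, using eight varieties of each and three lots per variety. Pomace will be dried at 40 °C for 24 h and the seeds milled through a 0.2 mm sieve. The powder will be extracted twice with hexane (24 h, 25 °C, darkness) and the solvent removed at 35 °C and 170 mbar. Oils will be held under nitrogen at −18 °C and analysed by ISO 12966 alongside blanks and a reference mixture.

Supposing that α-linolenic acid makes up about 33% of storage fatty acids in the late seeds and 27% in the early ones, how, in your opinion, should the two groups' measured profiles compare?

The main question is whether the oil in the vial represents the oil in the seed, since an extraction that favoured or destroyed particular fatty acids could distort the comparison.

Selective recovery should be negligible. Storage fatty acids are held in mixed triacylglycerols, which all dissolve readily in hexane, and two long extractions of finely milled seed should recover most of them. Hexane extracts polar membrane lipids less well, but these are a small fraction and are not the target.

α-Linolenic acid is the most easily oxidised of the major fatty acids present, but the handling is mild. The seeds are dried intact at 40 °C, extraction is at room temperature in darkness, evaporation is gentle, and the oil is stored frozen under nitrogen. Raspberry seed oil is also rich in protective tocopherols. To erase the gap, roughly a quarter of the α-linolenic acid would have to disappear from the late samples alone. Any real loss will be far smaller and similar in both groups.

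The blanks and reference mixture cover contamination, peak identity and detector response. For the statistics, average the three lots within each variety and compare eight varieties with eight.

The measured profiles should closely follow the seeds, with about 33% α-linolenic acid in the late group and 27% in the early group. The other fatty acids together will be about six percentage points lower in the late oils, probably mostly linoleic and oleic acids.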